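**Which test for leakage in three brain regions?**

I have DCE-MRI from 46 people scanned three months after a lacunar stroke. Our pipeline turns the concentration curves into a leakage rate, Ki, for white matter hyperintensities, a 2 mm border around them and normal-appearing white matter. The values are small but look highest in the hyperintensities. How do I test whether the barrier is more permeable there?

**Best answer**

Most people would start with paired tests on Ki. Those compare leakage per tissue volume, because Ki, the Patlak slope, approximates permeability multiplied by vessel surface area. Identical walls let more contrast through wherever there is more wall.

Export the intercept too, which is fractional plasma volume (vp). Tabulate it by region, since some labs find it raised in lesions and their borders and others find it reduced. Plot Ki against vp, looking for overlapping ranges and roughly straight, parallel trends. Then, with one row per patient and region, run these in R:

`mmrm(Ki ~ region + us(region | id), data = d)`

`mmrm(Ki ~ region + vp + us(region | id), data = d)`

Publish both sets of contrasts with confidence intervals, plus the vp effect. If Ki and vp climb together in your patients, the regional gap may shrink.

A surviving gap suggests greater permeability without proving it. A lost gap leaves the question open, because volume is not surface. Lesions may have fewer, wider vessels with more plasma per unit of wall, so adjusting can erase a real permeability difference.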